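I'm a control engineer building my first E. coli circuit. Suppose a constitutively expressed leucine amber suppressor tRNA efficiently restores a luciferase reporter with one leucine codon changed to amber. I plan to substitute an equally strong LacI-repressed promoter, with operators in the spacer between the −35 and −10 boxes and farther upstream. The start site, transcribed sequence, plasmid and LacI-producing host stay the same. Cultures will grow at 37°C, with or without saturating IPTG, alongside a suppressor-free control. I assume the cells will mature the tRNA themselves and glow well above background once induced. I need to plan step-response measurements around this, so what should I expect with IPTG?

The first thing I would check is whether the promoter swap changes the RNA. A tRNA is cut and trimmed from a precursor, and many lac promoters put an operator in the transcribed region, adding a leader that could affect folding or processing. Yours lie in the spacer and upstream, with the start site and transcript unchanged. The cells therefore see the same precursor that they already mature and charge successfully.

Next comes whether induction supplies enough of it. LacI bound in the spacer obstructs polymerase, and saturating IPTG should relieve most of that repression. Abundant LacI can leave some residual inhibition, but with an equally strong promoter and efficient suppression to begin with, that is unlikely to erase the signal. Competition with termination at the amber codon and the burden of reading through native stops were both present in your working version. The inserted amino acid is still leucine, so the completed luciferase should be normal.

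That leaves the shape of the response. IPTG must enter, mature tRNA must accumulate, and luciferase must then be translated and folded. Mature tRNA is stable, so it behaves roughly as a first-order stage with a time constant set by growth dilution, feeding a saturating suppression step and then a reporter stage with its own lifetime. Any promoter leak may lift the uninduced baseline, which your planned controls will measure.

With IPTG, I expect with good confidence that the cells will glow well above the suppressor-free background, probably approaching the constitutive level. Go ahead as planned. As a starting estimate, allow a lag of several minutes and a rise over tens of minutes to a few doublings, sampling light per unit cell density every few minutes during exponential growth.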